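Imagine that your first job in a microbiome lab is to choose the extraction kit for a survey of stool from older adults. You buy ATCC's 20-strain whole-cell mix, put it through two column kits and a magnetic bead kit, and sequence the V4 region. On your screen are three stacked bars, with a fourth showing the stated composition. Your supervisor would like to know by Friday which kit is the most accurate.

You will want to pick the bar that looks most like the fourth. But that assumes a good extraction would reproduce the label, and with this product it may not. Be prepared for *Bacillus*, nominally around 6%, to fill nearly a third of the bar, even with kits that behave well elsewhere. Everything else gets squeezed. You might have expected a tough Gram-positive organism to come out low, and we don't know why it comes out high.

So how do you tell a bad kit from an odd mock? You buy a second whole-cell mock from a different company and extract both with every kit, at least twice. Compare each genus with its expected share, allowing for 16S copy number, and treat threefold as a rough tolerance.

Does one kit fail both while the others pass? Suspect that kit. Do all three badly distort one mock in the same way and recover the other? Then report the distorted one and rank on the other. The evidence here is slim and lots may vary, so check with qPCR and another lot when you can.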